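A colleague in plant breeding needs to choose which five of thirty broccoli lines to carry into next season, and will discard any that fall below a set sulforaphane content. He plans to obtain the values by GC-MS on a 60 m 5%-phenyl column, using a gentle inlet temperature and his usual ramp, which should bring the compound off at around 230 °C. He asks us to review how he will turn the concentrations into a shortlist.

Elution at around 230 °C is the detail to deal with before any shortlist. At that temperature on this type of column, sulforaphane breaks down extensively to 3-butenyl isothiocyanate, which forms a wide hump ahead of the surviving peak. The reaction takes place in the column, so his gentle inlet won't prevent it, and neither would a cooler transfer line.

The effect is known from standards on one instrument. Its size in real extracts is an open question, and column condition might influence it. He therefore can't assume that calibration cancels the loss, or apply a fixed correction. Lines near his cutoff could land on the wrong side.

We recommend heating from 70 °C at 10 °C/min to 150 °C and holding for 60 minutes, with more time if sulforaphane is still eluting. He should set the inlet to 225 °C with a 20:1 split and treat calibrants and extracts alike. The extra instrument days cost little beside discarding a good line, so he should measure all thirty this way and choose his five from those values.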